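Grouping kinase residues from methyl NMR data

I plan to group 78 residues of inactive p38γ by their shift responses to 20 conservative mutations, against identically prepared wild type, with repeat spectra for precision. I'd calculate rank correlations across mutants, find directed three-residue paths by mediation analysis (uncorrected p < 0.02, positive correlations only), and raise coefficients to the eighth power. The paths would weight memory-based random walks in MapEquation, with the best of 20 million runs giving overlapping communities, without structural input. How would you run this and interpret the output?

Imagine our communities prove wrong despite excellent repeat spectra. The step those repeats cannot check is the processing, so could it have invented the groups? We test roughly 456,000 ordered triples, and some will pass by chance. However, chance correlations across 20 mutants rarely exceed 0.5, which becomes 0.004 at the eighth power, against 0.17 for 0.8. Strong covariation should dominate, so wholesale invention is unlikely, although weakly attached residues could move.

Could one disruptive mutant tie everything together? Ranking limits its leverage, so that is unlikely too. The firmer limit is direction: mediation on equilibrium shifts cannot establish which residue drives which, and 20 million runs only improve the optimisation.

We'd run it as planned, masking each mutated residue in its own sample. With fewer optimisation runs, we'd also drop mutants in turn, try powers of four and six, and compare with ordinary correlation clustering and independently shuffled residue profiles. Then we'd map the groups onto the structure, an independent check because no coordinates went in. We'd expect the main cores to persist and read them as residues that respond together in inactive p38γ, treating overlaps as candidate connections and arrows as statistical descriptions.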